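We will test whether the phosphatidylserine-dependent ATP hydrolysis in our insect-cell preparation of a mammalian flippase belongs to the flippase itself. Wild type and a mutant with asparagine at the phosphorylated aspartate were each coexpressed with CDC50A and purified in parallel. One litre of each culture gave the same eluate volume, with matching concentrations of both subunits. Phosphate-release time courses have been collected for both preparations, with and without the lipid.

The aspartate mutant will serve as the negative control. Such mutants cause trouble when they lower expression of both subunits, which leaves little complex and depletes accompanying contaminants. Here, equal cultures supplied equal amounts of both subunits, so neither a replacement mutant nor a larger culture is needed.

We will fit initial rates, subtract the rate without phosphatidylserine from the rate with it, and divide by the amount of complex. Stimulation confined to wild type, over similar backgrounds, will be attributed to the flippase.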